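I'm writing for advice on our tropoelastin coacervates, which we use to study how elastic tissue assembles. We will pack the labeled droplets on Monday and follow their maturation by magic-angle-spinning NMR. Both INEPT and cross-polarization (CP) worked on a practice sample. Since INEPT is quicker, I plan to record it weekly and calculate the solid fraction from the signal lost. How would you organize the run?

Record CP alongside every INEPT spectrum and give each its own expected curve. Subtraction could yield a negative solid fraction, because INEPT can intensify and narrow over weeks while solid accumulates. The protein left in the liquid probably tumbles faster, so more signal survives transfer.

Start immediately on Monday and repeat through Wednesday, as rigid material can develop within hours. Then measure weekly, continuing after CP levels out, when INEPT may still be increasing. Findings elsewhere are inconsistent, so check tropoelastin's own integrals and linewidths for this trend.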